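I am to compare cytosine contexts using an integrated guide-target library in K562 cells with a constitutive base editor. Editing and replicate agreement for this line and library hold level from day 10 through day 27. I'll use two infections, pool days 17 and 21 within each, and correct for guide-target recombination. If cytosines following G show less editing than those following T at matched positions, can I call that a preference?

Weeks of division with a possibly costly enzyme make me think of takeover by cells that escape the cost. That may be why some cytosine editor screens lose editing and reproducibility at around three weeks, making days 10–17 the usual starting point.

To distort my numbers, though, poorly editing cells would have to gain ground by my harvests, dragging the average down. In this system both the average and the agreement stay level beyond my last sample, so day 21 belongs to the stable period.

I'll pool the two days as planned. If both infections show the difference, I'll report that the editor prefers a preceding T to a preceding G in this assay.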